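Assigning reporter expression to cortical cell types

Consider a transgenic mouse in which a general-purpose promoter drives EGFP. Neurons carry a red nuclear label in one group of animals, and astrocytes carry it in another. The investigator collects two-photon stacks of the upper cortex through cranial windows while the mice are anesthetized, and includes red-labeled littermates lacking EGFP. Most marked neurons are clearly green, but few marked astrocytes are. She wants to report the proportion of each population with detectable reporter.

A mainly neuronal pattern deserves suspicion when it comes from anti-GFP staining of aldehyde-fixed brain. Fixation probably hides epitopes, allowing astrocytes that contain the reporter to fall below detection beside well-stained neurons. The evidence is limited, so the practical test in such material is to heat sections before blocking (80°C for 15 minutes in 0.1 M Tris, pH 8.0, with 50 mM glycine) and compare them with unheated neighbors.

Here the images come from living animals. The green light is emitted by EGFP itself, with no fixative present and no antibody needing access. There is nothing to unmask, and ordinary counting is appropriate.

First, confirm that laser power and detector gain were matched across animals at each depth and were sufficient to record faint cells. Compare similar depths, because scattering weakens the signal farther from the surface.

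Second, select cells in the red channel with the green channel hidden. This prevents bright reporter cells from being sampled preferentially.

Third, measure green intensity inside each marked cell body. Keep the outline away from the edges, where nearby fluorescent neurites can contribute light.

Fourth, set a threshold for each cell type from the littermates lacking EGFP. These animals account for both autofluorescence and leakage of the red label into the green channel.

Fifth, divide the number of marked cells above threshold by the total number of marked cells. Calculate this fraction for each mouse, and then summarize neurons and astrocytes separately, treating the animal as the unit of replication.

If the counts agree with the visual impression, the investigator should report that detectable EGFP is predominantly neuronal among the labeled cells in the layers examined. No heated tissue series is needed to support that conclusion.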